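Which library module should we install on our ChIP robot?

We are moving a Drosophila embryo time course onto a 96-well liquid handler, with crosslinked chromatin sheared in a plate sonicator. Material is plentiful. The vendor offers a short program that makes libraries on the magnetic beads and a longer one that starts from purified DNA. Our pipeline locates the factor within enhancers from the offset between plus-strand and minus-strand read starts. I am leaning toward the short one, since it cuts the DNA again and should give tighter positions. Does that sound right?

Best answer: Take the longer program, provided it ligates the adapters. The short one sounds like Tn5 tagmentation, and its extra cuts damage the signal your pipeline uses, whether a robot or a person does the pipetting.

Each sonicated fragment captured through your factor spans the crosslink. Its plus-strand 5′ end is therefore on the left, and its minus-strand end is on the right. After tagmentation, both kinds appear on both sides, probably because pieces without the crosslink stay attached through Tn5. Inserts can even get longer, and Tn5's sequence preference biases where they start.

Tune the sonicator for consistently short fragments. Program elution, crosslink reversal, purification, end repair, A-tailing, T4 ligation and indexing PCR. Make sure the cleanup removes adapter dimers but keeps short inserts.

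This behavior has been characterized for only a few factors, so pilot some wells. Around strong, isolated motifs, subtract background, add the plus ends on the left to the minus ends on the right, and divide by all ends. You want nearly 1, whereas 0.5 means fully mixed.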